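To find out whether bacteria expel an antibiotic, microbiologists disable their pumps with reserpine and look for poorer growth in the drug. Mycoplasma hyopneumoniae, though, grows poorly in the standard reserpine dose anyway. Wells containing reserpine alone are needed to expose the false positive.

To measure heme reduction by yeast, biochemists wash the heme off with alkaline pyridine. Too harsh a wash exaggerates the activity, probably by releasing reductants from damaged cells, so a brief, dilute one is used. Both methods assume that the cells come through unharmed, and can mislead when they do not.

**Exercise**

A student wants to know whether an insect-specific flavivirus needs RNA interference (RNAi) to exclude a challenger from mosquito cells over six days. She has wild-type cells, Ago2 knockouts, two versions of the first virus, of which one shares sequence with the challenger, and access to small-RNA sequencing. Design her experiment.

**Solution**

Any design here requires cells to keep working through days of exposure. If they deteriorate, the assay credits the loss to the process under study. Like reserpine, the first virus could depress the readout unaided, and like pyridine, it could overstate an activity. The difference is that its harshness depends on genotype: cells lacking RNAi can lose most of their viability in four days. Low challenger titres in knockouts would then probably reflect sickness, and could not show even that Ago2 is dispensable.

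She should therefore work mainly in wild-type cells and compare the two first viruses. If RNAi contributes, shared sequence should add suppression, that advantage should disappear with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region. Every line also needs first-virus-only wells, assessed by microscopy and MTT against mock through day six. However well cell numbers and challenge-only titres agree, she should interpret the knockout only if it stays as healthy as the wild type.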